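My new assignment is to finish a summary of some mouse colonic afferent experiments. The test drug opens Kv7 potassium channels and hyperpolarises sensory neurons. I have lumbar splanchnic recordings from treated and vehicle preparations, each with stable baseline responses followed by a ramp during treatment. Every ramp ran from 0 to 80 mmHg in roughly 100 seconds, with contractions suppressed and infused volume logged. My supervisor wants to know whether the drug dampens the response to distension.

The detail that settles my approach is the Kv7 target. Opening those channels makes an ending harder to excite, and that applies from the first seconds of stretch.

I would distrust 100-second ramps if the drug acted through neuropeptide release or NK1 receptors. Short distensions show no detectable substance P contribution, and I would then need a slow ramp to 120 mmHg. A direct reduction in excitability requires no peptide release, so these recordings suit the question and I can analyse them normally.

For each ramp, I will subtract resting firing and express the remainder as a percentage of that preparation's peak baseline increase. I will plot this against pressure, calculate the area up to 80 mmHg, and compare drug with vehicle using one value per mouse. I will report resting activity separately, since it may fall too, and use the volume logs to check compliance.

If the treated curve is lower and compliance is unchanged, I will conclude that the drug dampens the response. If the curves overlap, I will report no detectable effect, with its confidence interval.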